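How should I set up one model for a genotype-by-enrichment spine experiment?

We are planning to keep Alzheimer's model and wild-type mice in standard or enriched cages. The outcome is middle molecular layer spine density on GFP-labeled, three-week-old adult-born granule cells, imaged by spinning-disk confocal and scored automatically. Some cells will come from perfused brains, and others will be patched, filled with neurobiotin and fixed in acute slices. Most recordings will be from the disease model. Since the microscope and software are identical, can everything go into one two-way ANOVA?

That would confound genotype with preparation. When these young cells are patched, filled and fixed in slices, their spine density comes out at somewhat more than half the perfused value, and this can happen with beautifully bright dendrites. Sharing a microscope does not make the tissue equivalent. With more filled cells in the disease group, you could find a spine deficit where genotype does nothing.

Here is the approach I would try first.

1. Put all four groups into each preparation, which means recording from more wild-type mice.
2. Balance marker, brightness, delay after slicing, filling duration and fixation across groups.
3. Average by mouse and fit genotype, housing and their interaction separately for each preparation, allowing for shared cages. Divide each group's mean by that of the standard-housed wild types prepared the same way.
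4. Check the gap in each group. At matched cell age, layer and depth, count one anti-GFP stain in perfused cells, unpatched slice cells and filled cells. Then count the filled cells' neurobiotin channel.

What comes next depends on those counts.

- If unpatched slice cells are already low, the deficit goes with slice preparation. Keep all slice counts apart from perfused counts.
- If only patched cells are low in GFP, it goes with the patched cells, and their unpatched neighbors cannot serve as controls.
- If only neurobiotin is low, it goes with the label. Try scoring GFP everywhere.
- If everything agrees closely, the perfused values need no adjustment.

Where a gap remains, compare the ratios. Neuroligin-1 overexpression gives about the same fold increase in either preparation, with roughly half the absolute difference in filled cells, but your genotype and housing effects need not follow suit. Carry over only the ratios that agree.

For now, add the wild-type recordings and plan two analyses, with every density labeled by preparation.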